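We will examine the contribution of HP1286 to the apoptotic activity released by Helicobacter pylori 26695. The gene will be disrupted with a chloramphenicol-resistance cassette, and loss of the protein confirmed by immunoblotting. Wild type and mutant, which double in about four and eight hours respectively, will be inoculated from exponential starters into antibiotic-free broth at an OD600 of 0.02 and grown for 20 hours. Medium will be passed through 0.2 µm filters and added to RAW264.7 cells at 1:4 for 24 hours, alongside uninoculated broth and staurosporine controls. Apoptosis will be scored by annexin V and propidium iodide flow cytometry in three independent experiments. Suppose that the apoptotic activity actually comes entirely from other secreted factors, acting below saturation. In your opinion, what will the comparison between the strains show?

Let's imagine we finish by wrongly concluding that HP1286 drives apoptosis. The blot shows that the protein is gone, uninoculated broth does little, and staurosporine works. What could those controls have missed? None of them tells us how much bacterial material went into each filtrate, so we need to work back to the cultures.

Both start at an OD600 of 0.02. In 20 hours, the wild type doubles five times and reaches about 0.64, while the mutant doubles two and a half times and reaches about 0.11. That is nearly a sixfold difference at harvest. Secreted factors accumulate throughout growth, so if we assume equal secretion per cell per hour and use the areas under the growth curves, we get a gap of roughly threefold. If secretion tracks new biomass instead, it is closer to sevenfold.

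Could the gap disappear before it reaches the macrophages? The wild type may slow near the end, but it would have to stall at a very low density for the mutant to catch up. Filtering removes the bacteria without equalising their products, and the same 1:4 dilution preserves the ratio. Because the activity is below saturation, several times less material should give measurably less apoptosis.

So we should expect the mutant filtrate to produce clearly less annexin V staining than the wild type, possibly approaching the broth background, even though HP1286 contributes nothing. To separate growth from a specific contribution, we should harvest at matched density and compare filtrate dilution series normalised to the area under each growth curve, checking an unrelated secreted protein and keeping the broth fraction constant. Properly matched, the strains should look alike. Complementation alone would not settle it, because it could restore growth too, whereas immunodepleting HP1286 from wild-type filtrate would test the protein directly and should leave the activity intact.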